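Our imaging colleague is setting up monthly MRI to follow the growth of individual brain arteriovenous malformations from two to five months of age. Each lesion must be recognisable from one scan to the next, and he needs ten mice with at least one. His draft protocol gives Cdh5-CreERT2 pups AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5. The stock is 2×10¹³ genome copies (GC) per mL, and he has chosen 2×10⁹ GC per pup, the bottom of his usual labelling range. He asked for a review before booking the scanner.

The dose needs to fall about seventyfold. Labelling aims for widespread transduction, but separate lesions need only a few initiating events. Even 1×10⁹ GC produces nearly 60 lesions per brain and reduces survival, so his protocol would give crowded scans and lose mice before the series ended.

1. Choose the dose from the lesion count. The mean is roughly λ = dose/(1.6×10⁷ GC), so 3×10⁷ GC gives about two lesions and allows survival to adulthood.

2. Pilot this lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording counts, spacing and survival to five months. The proportionality is thinly supported, and titres differ between facilities.

3. Dilute serially in PBS with 0.001% Pluronic F-68. Take his stock 1:100, then 1:20, then mix three parts with seven parts diluent. This gives 3×10⁹ GC/mL.

4. Inject 10 µL retro-orbitally under anaesthesia at P5, with 100 µg tamoxifen in corn oil subcutaneously in the same session. Give Cre-positive controls empty vector and tamoxifen.

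5. Enrol at least required brains/(survival fraction × fraction with suitable lesions). With Poisson counts averaging 1.9, about 85% of brains have a lesion. Assuming 80% survival, he needs 10/(0.80 × 0.85), or 15 Cre-positive pups, plus a margin. Update these assumptions from the pilot.

6. Scan whole brains, since lesions arise unpredictably and may be only 300–500 µm across. In a subset, confirm feeding arteries and draining veins by latex infusion and clearing. Inspect the spinal cord and spleen, which can also bleed.

If dozens of lesions appear or pups die around weaning, reduce the dose at least tenfold. Any change of injection age, capsid, promoter or mouse background needs fresh calibration. He should also bear in mind that lesions driven by viral KRAS overexpression may not behave like human ones in every respect.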